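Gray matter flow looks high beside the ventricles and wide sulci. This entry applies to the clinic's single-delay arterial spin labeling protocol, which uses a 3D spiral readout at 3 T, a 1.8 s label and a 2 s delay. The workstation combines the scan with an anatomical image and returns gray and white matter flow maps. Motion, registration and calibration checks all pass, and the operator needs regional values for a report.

Add cerebrospinal fluid (CSF) to the partial volume regression. Within each 5×5 block, fit the difference image to gray, white and CSF fractions together, and recalculate flow from the gray term. CSF carries label even at standard timings, so two-tissue fits run roughly 10% high in cortex and 30% high in choroid plexus, though single-delay protocols gain somewhat less from the fix. These sizes are tentative; subtract the new map from the old to see yours. The fluid term includes arterial signal and must not be reported as blood–CSF exchange.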